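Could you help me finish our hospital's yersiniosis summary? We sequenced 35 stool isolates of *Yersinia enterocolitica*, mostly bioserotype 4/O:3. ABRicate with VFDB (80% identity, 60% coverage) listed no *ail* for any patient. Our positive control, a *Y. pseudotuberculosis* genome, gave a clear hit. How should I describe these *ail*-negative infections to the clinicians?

Tell them that *ail* status is still unresolved. Biotype 4 normally carries it, and your control can pass while this screen misses every *Y. enterocolitica* carrier. Hits for other virulence genes prove nothing about it either. The database's version is probably too distant from yours.

1. Rerun the unchanged search on a confirmed *ail*-positive *Y. enterocolitica*. A miss makes your negatives uninformative.
2. Annotate the patient assemblies with Bakta.
3. Verify candidates by alignment to same-species *ail*, since relatives such as *ompX* can be labelled similarly.
4. Report that count with methods, database version, cutoffs and control results.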